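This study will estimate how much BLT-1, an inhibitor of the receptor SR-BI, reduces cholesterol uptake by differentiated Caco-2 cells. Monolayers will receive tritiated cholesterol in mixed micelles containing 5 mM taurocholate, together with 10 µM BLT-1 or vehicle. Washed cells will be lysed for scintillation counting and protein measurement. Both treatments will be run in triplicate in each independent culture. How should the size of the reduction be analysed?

Tracer choice can undermine this comparison when a fluorescent analogue stands in for cholesterol. In Caco-2 cells fed taurocholate micelles, BLT-1 spares 22-NBD-cholesterol uptake but lowers 21-methylpyrenyl-cholesterol uptake by more than half, so fluorescence assays there need the pyrene probe and cannot exclude SR-BI using NBD. Results with NBD also vary by laboratory. High doses of the absorption inhibitor ezetimibe in Caco-2, or SR-BI deletion in mouse macrophages, can reduce its uptake, so those using it as a passive control must check it locally.

Our tracer is cholesterol itself, with no attached dye to alter its handling. The standard analysis therefore applies, and no tracer comparison is needed.

We will subtract background, convert counts to cholesterol taken up, and normalise to protein. Triplicates will be averaged, making the independent culture the unit of analysis. We will calculate the log ratio of BLT-1 to vehicle uptake for each culture, then back-transform the mean and its 95% confidence interval. The result will be reported as percentage inhibition by BLT-1.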